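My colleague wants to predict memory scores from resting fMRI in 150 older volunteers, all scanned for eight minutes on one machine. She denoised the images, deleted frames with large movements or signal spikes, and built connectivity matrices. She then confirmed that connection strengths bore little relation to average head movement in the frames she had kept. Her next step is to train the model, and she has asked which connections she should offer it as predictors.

Choosing predictors is premature. Her average excludes the deleted frames and says nothing about how many there were. If volunteers with poorer memory also lose more frames, the model could learn the effects of data loss, and cross-validation would not expose this.

She should correlate every connection with the number of deleted frames and the proportion retained, alongside mean displacement. With equal scan lengths, the two loss tests are equivalent. For each measure, she should permute values across volunteers and calculate the area shared by the observed and permuted correlation densities, aiming above the conventional 95%.

Any failure calls for another look at denoising and individual scans. She should exclude unusable images and anyone more than three interquartile ranges below the lower quartile for retention or above the upper quartile for motion, then retest. Further removals should go singly, lowest retention first. If many are needed, she should change the denoising.

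She should settle this before modelling and report overlaps before and after. Passing is not known to guarantee unbiased behavioural predictions, so she should also check whether hers track retention.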